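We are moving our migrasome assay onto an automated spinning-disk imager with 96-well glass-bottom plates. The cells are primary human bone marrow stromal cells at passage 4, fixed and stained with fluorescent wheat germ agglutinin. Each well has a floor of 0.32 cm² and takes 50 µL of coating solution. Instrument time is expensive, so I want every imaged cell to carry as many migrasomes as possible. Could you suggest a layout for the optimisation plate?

The usual layout is a fibronectin titration, since crawling cells leave the retraction fibres on which migrasomes grow. However, these cells also make migrasomes while staying in place, as their edges withdraw. A surface chosen for crawling can therefore lose on yield, and a titration will never show you that.

Make poly-L-lysine your lead condition. Expect more migrasomes per cell than on fibronectin, laminins or collagen IV, probably because it holds fibres more firmly.

1. Coat half the wells with poly-L-lysine and half with fibronectin, both at 5 µg/cm². You need 5 × 0.32 / 0.05 = 32 µg/mL.
2. Seed thinly enough to keep fibre networks apart, and fix at 24 hours.
3. Stitch adjacent fields, because fibres may encircle a cell.
4. Count attached migrasomes on over 50 cells per coating, logging detached ones separately. Confirm a subset with TSPAN4.

The evidence for this ranking is limited, so run three independent plates and check that the same coating gives the higher median each time.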